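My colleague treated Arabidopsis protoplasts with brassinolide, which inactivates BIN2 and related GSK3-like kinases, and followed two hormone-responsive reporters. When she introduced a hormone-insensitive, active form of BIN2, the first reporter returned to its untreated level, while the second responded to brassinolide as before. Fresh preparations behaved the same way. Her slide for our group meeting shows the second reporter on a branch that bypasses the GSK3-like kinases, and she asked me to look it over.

The bypass is premature. Her construct replaced BIN2 activity while the hormone kept its relatives switched off, and one of those could well govern the second reporter. The first reporter shows only that the construct does BIN2's job. She should silence each expressed relative and BIN2 individually, check that the others are spared, and compare both reporters, combining knockdowns if single ones do nothing. She should also test whether depleting the shared upstream BSU1-family phosphatases weakens the hormone response. For now, the slide should say that BIN2 alone was insufficient.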